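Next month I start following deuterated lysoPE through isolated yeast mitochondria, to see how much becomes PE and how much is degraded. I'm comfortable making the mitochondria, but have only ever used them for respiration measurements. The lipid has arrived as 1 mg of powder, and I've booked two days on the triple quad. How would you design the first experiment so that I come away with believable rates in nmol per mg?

I'd use day one to measure endogenous lysoPE and find conditions linear with time and protein, and day two to measure three independent preps. Check the label position first, because a deuterated acyl chain lets you follow both PE and released fatty acid.

- Dissolve the powder (roughly 2 µmol) in chloroform/methanol (2:1) and store it in glass at −20 °C. Dry portions and disperse them in buffer with fatty acid-free BSA.
- Start with 50 µg protein per 200 µl at 30 °C, in 0.6 M sorbitol and 20 mM HEPES, pH 7.4.
- Add lysoPE at roughly the endogenous nmol/mg. A large excess might favour degradation, so check the product split at 0.5, 1, 2 and 5 times that level.
- Sample at 0, 1, 2, 5, 10 and 20 minutes, with and without 25 µM oleoyl-CoA. Include boiled, protein-free and quarter-protein controls.
- Quench in chloroform/methanol containing internal standards for PE, lysoPE and fatty acid, then extract with mild acidification.
- Monitor labelled PE with 16:0, 16:1, 18:0, 18:1 and deuterated partners, and calibrate each lipid class. Test transitions beforehand, measuring fatty acid with the same precursor and product mass.

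Divide slopes in nmol/min by mg protein, using points below about 15% consumption. Measure degradation directly from labelled fatty acid, and check that labelled chains in products plus remaining substrate match the input. Endogenous lysoPE dilutes your label, so multiply rates by (added + endogenous)/added, assuming the two mix and react alike.

Ale1, the main lysoPE acyltransferase, is enriched in mitochondria-associated ER, so gradient-purify and blot for an ER marker before calling the activity mitochondrial.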